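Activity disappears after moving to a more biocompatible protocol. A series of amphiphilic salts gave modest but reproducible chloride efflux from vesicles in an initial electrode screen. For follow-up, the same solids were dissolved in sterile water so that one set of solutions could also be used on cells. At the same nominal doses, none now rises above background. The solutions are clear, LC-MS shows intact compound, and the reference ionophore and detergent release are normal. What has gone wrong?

Most likely it's the stock solvent, assuming the first screen used DMSO or similar. Some amphiphilic salts give chloride efflux from DMSO stocks but essentially none from plain water. Why is unclear, and mostly aqueous stocks sometimes work well, so check yours.

Compare fresh stock in the original solvent with the aqueous stock on the same vesicles, matching stock concentration and final solvent. If only the former works, quantify both by HPLC.

- If concentrations match, activity depends on delivery. Try 95:5 water/ethanol, or a more dilute stock with warming and sonication. Clear solutions can contain aggregates, though these needn't prevent transport.
- If the aqueous concentration is low, material was lost to plastic or a sterilising filter, so use glass and check recovery after filtration.

If neither works, run a solvent blank under the original conditions.

The easiest solution for both assays is usually a concentrated DMSO stock, since most cells tolerate 0.1%, though your aqueous solutions may still work on cells. Report stock solvent and concentration with each result.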